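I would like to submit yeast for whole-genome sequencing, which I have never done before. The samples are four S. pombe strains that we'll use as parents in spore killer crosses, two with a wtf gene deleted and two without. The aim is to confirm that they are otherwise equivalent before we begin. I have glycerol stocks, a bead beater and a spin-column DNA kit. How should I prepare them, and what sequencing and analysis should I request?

Request PCR-free Illumina sequencing with 150-base paired-end reads at about 50-fold coverage, or roughly 1 Gb per strain, but check the related wtf genes separately, because short reads map poorly among them. Even in closely related stocks, gene conversion can turn a paralogue into an antidote that weakens or hides drive, though how often is unknown.

Streak each stock on YES, grow one colony in 10 mL at 30 to 32°C to early stationary phase, and freeze part of that culture as your working stock. Bead-beat about 3 mL worth of cells in lysis buffer with 0.5 mm glass beads, using three 30-second bursts with ice between. Treat with RNase A, column-purify and elute in 10 mM Tris. If yields are poor, digest the walls with Zymolyase first. Aim for 1 µg at 20 ng/µL or more by Qubit, with an A260/280 near 1.8 and mostly large DNA on a gel, but check the facility's requirements.

Ask for alignment to the PomBase reference plus your deletion cassette, joint haploid SNP and indel calling, copy-number and structural variant analysis, and an annotated list of differences between the four strains. Get the FASTQ and BAM files too. Expect a few differences, and backcross if any affect meiosis or spore viability.

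Confirm both deletion junctions by PCR. In all four strains, amplify the target locus and its closest paralogues, especially antidote-only ones, with unique flanking primers and Sanger sequence them fully. Replace any stock with new tracts copied from the driver. If there are many candidates, choose Nanopore sequencing and assembly instead, using a gentle enzymatic extraction because beads shear DNA.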